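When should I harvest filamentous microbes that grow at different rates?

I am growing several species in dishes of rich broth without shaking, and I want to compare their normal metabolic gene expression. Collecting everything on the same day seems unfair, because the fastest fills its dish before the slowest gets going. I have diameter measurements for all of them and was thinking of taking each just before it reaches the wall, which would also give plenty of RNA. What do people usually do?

Harvest each species while its broth still holds about half or more of the original free amino acids. This may be surprisingly early. In shallow, still broth, half can be consumed when a mat covers a fifth of the surface, which is only 45% of the dish diameter. Near the wall there may be almost none, although biomass keeps rising. Letting everything run equally low won't rescue the comparison, because species respond differently to depletion.

Keep broth batch and depth constant, and sample pilot dishes between 10% and 80% coverage. Remove hyphae, precipitate protein, and use an amino acid analyzer. Ninhydrin against glycine is cheaper but also counts ammonium. The fraction left is the spent reading divided by the uninoculated reading.

Use that curve to pick harvest sizes, and combine small mats for enough RNA. Test the broth from each real dish too, reject those outside limits chosen beforehand, and check that the species ended up similar. Nobody has shown that half-depleted cultures are unaffected, so include an earlier harvest if a conclusion depends on it.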